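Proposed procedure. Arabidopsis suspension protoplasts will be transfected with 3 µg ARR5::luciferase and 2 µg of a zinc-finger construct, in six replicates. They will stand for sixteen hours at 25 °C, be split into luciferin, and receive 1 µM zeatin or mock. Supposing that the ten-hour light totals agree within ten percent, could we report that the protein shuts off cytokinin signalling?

Comments. The claim would rest on a missing increase, in a readout given many hours to build beforehand. Material already present can dwarf what a stimulus adds, so an unimpeded response may look absent too.

Sixteen hours does raise background and suppress apparent induction in these cells, with accumulated luciferase the likely reason. Moreover, the reporter unassisted can gain under ten percent from zeatin even when read early. Your supposed result is therefore just what an inert protein could give, and reporting it risks a false inhibitor. You need a large response to compare against, which takes both an earlier start and an added B-type regulator.

1. Add 1 µg ARR2 plasmid per 200,000 cells, with and without the zinc-finger construct, balancing DNA with vector.
2. Run ARR2 plus ARR22 to show what real inhibition looks like.
3. Begin reading six hours after transfection, treat at seven and stop at seventeen.
4. Calculate S, the post-treatment area for zeatin minus that for mock.
5. Claim inhibition only if ARR2 gives a clear S and the protein lowers it beyond replicate scatter.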